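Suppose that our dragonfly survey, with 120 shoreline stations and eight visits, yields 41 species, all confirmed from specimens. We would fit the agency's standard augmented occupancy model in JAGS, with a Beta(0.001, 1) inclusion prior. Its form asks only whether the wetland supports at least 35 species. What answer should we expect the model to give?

An effort that large may miss almost nothing, which is when these models give their worst R-hat for richness. The indicators for unseen species can stall, probably because they can change only while the species occupies no station. Chains may then disagree over how many species to add, which matters if you need the total or its interval.

Your threshold, however, lies below the number in hand. Every recorded species is included in every draw, so no chain, however badly stuck, can go below 41.

Expect all draws to exceed 35. Run the standard analysis and answer yes, with no additional runs to improve the mixing.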